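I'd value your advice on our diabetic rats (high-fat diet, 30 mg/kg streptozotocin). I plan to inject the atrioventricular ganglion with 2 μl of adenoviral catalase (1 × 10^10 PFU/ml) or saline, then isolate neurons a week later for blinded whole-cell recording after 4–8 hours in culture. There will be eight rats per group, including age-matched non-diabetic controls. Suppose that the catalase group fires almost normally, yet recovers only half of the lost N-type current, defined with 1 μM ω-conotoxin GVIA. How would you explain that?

My first thought is that firing need not track calcium current proportionally. Sodium and potassium currents generate the spikes, while N-type calcium entry shapes repetitive firing, partly through calcium-activated potassium channels. Spike counts also level off during a current step. If diabetes cut N-type current to, say, 40% of normal, recovering half the loss would bring it to 70%, which could well support almost normal firing. Removing peroxide may also relieve effects on other channels.

Could the missing half be a measurement error? At 1 μM, conotoxin GVIA should block essentially all N-type current, and any rundown during subtraction should be similar across groups. The short culture also limits remodelling. I see little reason to doubt the partial recovery.

I do have to consider the virus itself, because saline does not control for infection or inflammation. The dose is 2 × 10^7 PFU, so some local inflammation is plausible. To explain the rescue, though, the vector would have to push both current and firing substantially towards normal, whereas injury would more likely reduce calcium current. To explain the shortfall, it would have to remove nearly a third of the normal current in my example while leaving the cells firing well. Neither seems likely, although an empty-vector group would tighten the attribution.

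I would read this as a real, partial restoration of N-type current that is enough for nearly normal firing, possibly helped by recovery of other conductances. The remaining deficit probably reflects channel expression that has not fully recovered in a week, uneven catalase expression, or diabetic damage independent of peroxide. To test the explanation, I would partially block N-type current in non-diabetic neurons to the rescued level. Preserved firing would show that there is spare capacity, while reduced firing would suggest that catalase also helps through other channels.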